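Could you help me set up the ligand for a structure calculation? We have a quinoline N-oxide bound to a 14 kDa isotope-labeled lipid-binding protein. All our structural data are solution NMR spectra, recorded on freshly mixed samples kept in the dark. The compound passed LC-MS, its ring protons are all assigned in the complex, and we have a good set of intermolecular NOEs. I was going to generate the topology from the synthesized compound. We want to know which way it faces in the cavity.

Go ahead and build the topology from the synthesized N-oxide, keeping its connectivity fixed. The reason to hesitate with this class arises in synchrotron crystallography, where a small amount of evidence suggests that exposure can transfer the oxygen to a ring carbon. Ultraviolet light drives similar chemistry. Your measurements are NMR spectra of fresh samples kept dark, and radiofrequency pulses cannot drive that reaction, so the characterized stock is the right basis for the model.

Generate parameters with a planar ring system, an N–O distance of about 1.30 Å and the correct formal charges. Match the topology's proton names to your assignments. Convert the intermolecular NOEs into distance bounds, leaving generous upper limits for spin diffusion and using ambiguous restraints for overlapping peaks.

Next, calculate an ensemble and examine the low-energy models for convergence and persistent violations. NOEs from opposite ends of the ligand will do most to establish which way it faces. Report that orientation with the spread of the ensemble, and deposit the ligand as the N-oxide.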